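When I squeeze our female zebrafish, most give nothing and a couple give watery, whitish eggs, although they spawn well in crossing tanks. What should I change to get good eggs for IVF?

Your best bet is to change the timing. Since the fish spawn well, you are probably missing the short window after ovulation. Watery, whitish eggs are usually overripe, while empty females have either not ovulated or already spawned.

1. Set up pairs with dividers the afternoon before, and squeeze within the first hour or so after lights on, before feeding.
2. Choose round-bellied females that laid well 10 to 14 days ago and have since been well fed and kept from males. That spawning clears out old eggs.
3. Check your technique. Anesthetize in buffered tricaine (about 160 mg/L), rinse, blot dry and stroke gently toward the vent with a damp finger. Ripe eggs come easily, so don't press harder.
4. Collect into a dry dish, because water activates eggs and quickly prevents fertilization. Have sperm ready in cold Hanks' and fertilize within a minute or two.

The quickest test, and your fallback method, is to pull a few dividers and net each female as soon as she releases her first eggs, then squeeze her immediately. If you get translucent, yellowish eggs, timing or readiness was the problem. If she gives nothing, have someone experienced watch your hands.

Set up about three times as many females as you need clutches, and rest them for three to four weeks after squeezing.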